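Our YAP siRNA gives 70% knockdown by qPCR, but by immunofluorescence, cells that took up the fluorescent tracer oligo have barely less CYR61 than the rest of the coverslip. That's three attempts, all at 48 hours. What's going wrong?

Your comparison is the likeliest problem. A 70% bulk knockdown means at least 70% of cells got siRNA, so many tracer-negative cells are probably knocked down too.

1. Compare against a separate nontargeting siRNA coverslip at identical exposure, and co-stain for YAP. If YAP protein persists, try 72 hours.
2. Run CYR61 qPCR on your existing cDNA, the quickest check. If it has fallen, suspect the staining, since CYR61 is secreted and spreads between cells. Use a western blot instead.
3. If CYR61 mRNA hasn't fallen, TAZ may be compensating. Knock down both, and check CTGF and ANKRD1 too.

Keep cultures at matched, subconfluent density and avoid feeding just before harvest, because crowding lowers CYR61 and fresh serum induces it.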